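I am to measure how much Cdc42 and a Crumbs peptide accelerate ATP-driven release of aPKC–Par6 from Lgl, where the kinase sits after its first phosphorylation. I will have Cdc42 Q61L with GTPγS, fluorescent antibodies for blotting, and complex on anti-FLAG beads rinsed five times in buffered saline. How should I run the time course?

The obvious worry is Cdc42 switching itself off, but Q61L with GTPγS takes care of that.

I am less comfortable with studying a complex after repeatedly replacing the liquid around it. Anything bound reversibly can drift off and be discarded. Gel filtration does this to proteins held together by opposite charges: salt weakens the attraction, the column draws them apart, and real partners appear unrelated.

My loose partner would be the ADP made by that first phosphorylation. Its exit seems to be the slow step that the regulators hasten, and isolation probably empties the pocket for them. Occupancy is only inferred, but ATP alone does clear about 80% of such complexes in 2.5 minutes. I would badly underestimate the regulation.

So I will rebuild the stalled state with 10 µM ADP and 10 mM MgCl2, trying 15 minutes and leaving the ADP in. At 16 °C I will add the regulators, follow at once with 100 µM ATP, and sample at 0, 2.5, 5, 10 and 15 minutes. I will also run ATP alone with and without loading, and load longer if an early drop persists.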